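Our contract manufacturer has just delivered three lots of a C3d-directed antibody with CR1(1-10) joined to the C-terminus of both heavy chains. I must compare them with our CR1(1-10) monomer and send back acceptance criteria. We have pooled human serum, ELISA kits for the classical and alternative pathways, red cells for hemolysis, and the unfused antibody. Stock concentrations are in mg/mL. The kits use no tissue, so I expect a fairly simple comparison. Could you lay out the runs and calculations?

Give the manufacturer a separate criterion for each pathway. Expect the fusion to beat monomer by about 6- to 12-fold in the alternative assay and about twofold in the classical. Having no tissue present does not make the units additive. Alternative convertases form on clustered C3b, which probably lets both units bind together, whereas C4b-based convertases seem to benefit less. A common twofold target could reject your best lot and accept a broken one.

1. Convert mg/mL to molarity using each intact protein's molecular weight.
2. Put monomer and fusion on the same plate, treating serum dilution identically. Cover both plateaus, allowing for a much lower fusion IC50 in the alternative assay. Include unfused antibody, which should not inhibit.
3. Compute R = IC50(monomer) / IC50(fusion) for every lot in each pathway. R/2 gives the gain per CR1 unit.
4. Propose interim limits of 4 to 15 for alternative and 1 to 3 for classical. Label them as judgments, because the expected potency range spans constructs and assays within one family and does not describe manufacturing variation.
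5. Interpret each lot's pair of results. An alternative R of 1 to 3 calls for a clipping check regardless of the classical result. Two low ratios point toward overestimated concentration or general inactivation. An excessive ratio calls for checks on reference degradation, concentration and aggregation.
6. Confirm the pattern by hemolysis, and assay C3d binding separately, since a large R does not prove targeting. The avidity mechanism is inferred. To distinguish it from targeting, compare a single-CR1 fusion with an untargeted bivalent Fc fusion.
7. After independent runs of verified lots, take each pathway's mean log R plus or minus three standard deviations and back-transform to obtain final limits.

Establish the ratios again if you change the linker, serum species or reference, particularly to full-length soluble CR1, which is already multivalent.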